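Intestinal cells can leak enzymes under a low dose of plant extract yet appear intact under a higher one. The harmful ingredients possibly fall out of solution when concentrated, so the cells never receive the dose written on the plate.

Gel films show a similar reversal. Loaded heavily with a poorly soluble drug, they can release less than lightly loaded films, probably because the drug solidifies before escaping. In both, the amount supplied is a poor guide to the amount at work.

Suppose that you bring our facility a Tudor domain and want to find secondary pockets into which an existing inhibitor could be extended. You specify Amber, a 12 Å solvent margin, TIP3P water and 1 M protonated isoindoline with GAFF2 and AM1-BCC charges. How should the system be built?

Your probe is likewise plentiful and able to stick to itself. Probe clusters would act as the precipitate, and the protein as the underdosed cells, so useful pockets could stay shut and be overlooked.

At the bench you would change the dose or the film, but here we can edit the interaction. Protonated isoindoline π-stacks in this model even though it is a cation. After confirming stacks in a pilot, add a chargeless dummy at the aromatic ring centre. Set ε = 0.0001 kcal/mol and Rmin = 12 Å, entered in Amber as Rmin/2 = 6 Å. Use ParmEd's changeLJPair to zero its terms with every other atom type. Start your pocket search once the ring-centre radial distribution has lost its 3.5–6 Å peak and settles near one.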